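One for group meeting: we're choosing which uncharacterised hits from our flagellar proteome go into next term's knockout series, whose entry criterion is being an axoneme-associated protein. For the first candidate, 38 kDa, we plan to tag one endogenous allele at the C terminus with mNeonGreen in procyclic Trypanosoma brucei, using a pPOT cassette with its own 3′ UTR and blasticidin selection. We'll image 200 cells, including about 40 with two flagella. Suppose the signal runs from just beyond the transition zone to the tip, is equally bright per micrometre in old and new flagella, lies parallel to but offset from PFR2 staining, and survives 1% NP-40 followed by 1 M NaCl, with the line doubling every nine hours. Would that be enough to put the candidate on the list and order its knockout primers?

We need to ask what else could give us that line of fluorescence. A membrane or soluble matrix protein should largely leave in 1% NP-40, as should most intraflagellar transport material. After 1 M NaCl we are mainly left with the axoneme, paraflagellar rod, basal body and some attachment zone material, so those are the real competitors.

Could it be the rod? The centres of rod and axoneme are typically around 150 to 200 nm apart. That is near the resolution limit, but we can locate two differently coloured lines more precisely than we can resolve them. A channel misalignment of that size could mimic an offset, but it would have a fixed direction in the image instead of following curved flagella. Our signal also starts just beyond the transition zone, whereas the rod begins farther along, where the flagellum leaves its pocket. The attachment zone likewise starts too late, and it ends with the cell body, short of the flagellar tip.

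Could the tag mislead us? Replacing the 3′ UTR can change expression, and a C-terminal fusion can disturb targeting. But to reverse our decision, those effects would have to create salt-resistant binding along the whole axoneme with a sharp proximal boundary. Excess protein would more plausibly give a diffuse pool or aggregates, and mNeonGreen does not itself bind axonemes. Equal brightness per micrometre in old and new flagella across about 40 cells fits incorporation during assembly, and the proteome independently places the untagged protein in the flagellum.

A nine-hour doubling time is normal. With an untagged allele still present, it doesn't prove that the fusion works, but our criterion asks only for association, and function is what the knockout will test.

So yes, with those results we can be confident that the candidate is axoneme-associated. We put it on the list and order the primers.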